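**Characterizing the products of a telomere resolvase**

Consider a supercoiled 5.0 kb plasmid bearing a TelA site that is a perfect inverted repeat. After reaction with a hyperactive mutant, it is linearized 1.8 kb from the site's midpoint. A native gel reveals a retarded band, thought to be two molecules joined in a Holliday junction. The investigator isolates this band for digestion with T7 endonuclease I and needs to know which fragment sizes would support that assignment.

Calculate the arm lengths first: a = 1.8 kb and b = 3.2 kb. These should dominate, because even mild digestion splits such junctions as though every strand were severed. Classical two-strand cleavage predicts only the secondary bands, a + b, 2a and 2b (5.0, 3.6 and 6.4 kb). Disrupting central symmetry does not reliably restore them: a site asymmetric at three positions can yield clear two-arm products or mostly single arms. The mechanism is unproven and the evidence comes from one laboratory, so check your own proportions with a time course.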